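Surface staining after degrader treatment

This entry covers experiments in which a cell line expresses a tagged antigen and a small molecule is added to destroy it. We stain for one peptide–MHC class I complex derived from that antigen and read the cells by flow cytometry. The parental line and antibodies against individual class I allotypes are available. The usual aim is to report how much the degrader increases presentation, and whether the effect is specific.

1. Give degrader or vehicle to expressing cells, parental cells and cells with untagged antigen. The last two reveal effects unrelated to degradation.
2. Sample from 30 minutes to a day, because presentation can peak near two hours and then fade.
3. Stain for antigen, complex, total presenting allotype and a non-presenting allotype. The latter is your negative control. Peptide supply can limit surface class I, so destroying one abundant protein with a strong epitope can raise the presenting allotype's total.
4. Subtract stained parental fluorescence from the complex signal, then calculate the degrader-dependent percentage as 100 × (1 − untreated/treated).
5. Report totals separately. Dividing by the presenting total shrinks the induction by that total's own fold rise.
6. Judge specificity by the pattern. A rise confined to the presenting allotype in cells with degradable antigen supports increased peptide supply. A parental rise indicates an antigen-independent drug effect. If both allotypes rise only in expressing cells, consider other epitopes or consequences of target loss.

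Evidence for rising totals comes from one macrophage line, so measure yours.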